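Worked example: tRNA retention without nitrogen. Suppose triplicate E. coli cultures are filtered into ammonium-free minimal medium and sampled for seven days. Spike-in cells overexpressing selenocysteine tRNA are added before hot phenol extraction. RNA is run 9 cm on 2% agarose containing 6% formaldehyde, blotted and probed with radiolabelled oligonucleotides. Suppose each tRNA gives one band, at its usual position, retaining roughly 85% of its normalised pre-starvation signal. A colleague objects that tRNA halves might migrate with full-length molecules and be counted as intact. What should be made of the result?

Let's draw what the probe sees. It binds any retained RNA carrying enough of its target sequence, so a half containing that sequence could give a signal. Size discrimination has to come from the gel. Heating and formaldehyde separate the pieces of a nicked tRNA, so we are comparing about 76 nucleotides with about 35 to 40.

Agarose resolves this range less well than polyacrylamide, and we could easily miss a few nucleotides trimmed from the CCA end. Halving the molecule is a much larger change. Over 9 cm of 2% gel, we would roughly expect halves to run several millimetres ahead, comparable to a band's width or more. A small amount could hide in the leading edge, but a large amount should give a shifted band, a shoulder or a doublet.

Now let's suppose the tRNA had mostly been destroyed. To recover 85% of the signal, we would need the probed halves of every tested species to survive for days, transfer and hybridise efficiently, and leave the band position unchanged. E. coli has active exonucleases that generally clear damaged tRNA, so that combination is unlikely. We would much more probably see fading bands, perhaps with faster material beneath them.

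Could the spike-in be holding the signal up? Those cells bring ordinary tRNAs too, but they would have to supply most of each band to hide a major loss. A normal small spike cannot do that, and a spike-only lane lets us subtract its contribution.

We should therefore read the result as showing that most of the tRNA pool remains essentially full length through seven days without nitrogen. Comigrating halves are not a persuasive alternative explanation. The measurement describes the retained pool rather than its charging or the age of each molecule, and denaturing polyacrylamide would be needed only to examine minor fragments or end trimming.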